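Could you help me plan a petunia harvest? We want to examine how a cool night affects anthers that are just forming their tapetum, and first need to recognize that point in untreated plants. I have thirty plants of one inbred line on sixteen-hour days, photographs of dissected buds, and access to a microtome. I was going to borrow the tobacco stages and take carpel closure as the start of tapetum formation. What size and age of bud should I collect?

Begin by scoring carpels and anthers separately within the same buds, because closure may send you to the wrong ones. Even in tobacco, carpels remain unfused across anther stages, and the inner tapetum appears roughly two days before fusion under short days, despite what the table suggests. That estimate has limited support in a single cultivar. Your species and longer days need their own calibration.

1. Harvest flowering shoots, noting every bud's position and the older flowers' corolla lengths. Section the young buds and make separate records of inner tapetum, outer tapetum and fusion. Tips can look joined while their epidermises are still distinct, so judge fusion internally.
2. Add pistil length to each record, taking it from sections if it is less than 3 mm.
3. Leave other plants intact and measure their corollas every day. Check that log length against time gives roughly straight, parallel lines for successive flowers. If it does not, use pistil length alone.
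4. Pick a length R in that exponential range. A corolla reaches it at t = t2 − (t2 − t1) × ln(L2/R)/ln(L2/L1), where L1 and L2 are the measurements on either side of R, made at t1 and t2. The delay between successive flowers is the plastochron. Calculate a mean for each position, because it can change along the shoot.
5. Give each harvested shoot the index n + ln(Ln/R)/ln(Ln/Lnext). Here n numbers the youngest flower longer than R, Ln is its corolla length, and Lnext is that of the next younger flower. Use your plastochrons to turn index differences into days, then subtract one interval at a time to date the smaller buds.
6. Graph every feature against age and pistil length. Include buds with conflicting stages, and drop any external sign that occurs both before and after tapetal onset.

Harvest in the pistil length range where the inner tapetum first shows, allowing for age errors of perhaps a day. Check the sequence again in cooled plants before applying that range to them.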